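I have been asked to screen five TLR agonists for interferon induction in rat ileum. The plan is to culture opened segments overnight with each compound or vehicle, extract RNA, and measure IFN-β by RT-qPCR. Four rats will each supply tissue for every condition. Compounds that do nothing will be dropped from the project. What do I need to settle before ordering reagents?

I need to decide what counts as the sample. Mouse ileal explants can shed villi, and after 18 hours with poly-γ-glutamic acid, IFN-β mRNA rises in those villi while the remaining tissue shows no clear increase. Rat tissue could behave similarly with my compounds, in which case extracting only the segments might cost us a hit.

I'll pool each well's medium with gentle cold PBS rinses of the segment and well, try 500 × g for 5 minutes at 4 °C, and check under the microscope that any villi have pelleted. I'll lyse the pellet at once, homogenize the segment separately, and compare pellet RNA yield and integrity across treatments.

Each treated piece needs a control from the same rat with the same Peyer's patch status, since mouse villi respond more strongly to that polymer when their segment bears a patch. Within each fraction, fold change is 2^−(treated ΔCq − control ΔCq), where ΔCq is IFN-β Cq minus reference Cq.

I'm ordering two extractions per well, and no compound gets dropped until I've read both.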